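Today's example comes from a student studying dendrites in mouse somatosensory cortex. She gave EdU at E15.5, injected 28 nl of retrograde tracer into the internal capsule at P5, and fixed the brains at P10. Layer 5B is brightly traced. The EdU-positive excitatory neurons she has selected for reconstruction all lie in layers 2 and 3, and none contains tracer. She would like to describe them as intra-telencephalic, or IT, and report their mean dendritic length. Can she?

These images come from two separate labeling events. EdU enters cells copying their DNA during the pulse and stays bright in those that stop dividing soon afterward. The tracer enters axons at the injection site and travels back to their cell bodies. A neuron can therefore lack tracer because it has no descending axon, or because the injection missed that axon.

When does that ambiguity matter? It matters among early-born neurons in layers 5 and 6, where IT and extra-telencephalic cells are mixed. A small capsule injection labels mainly neurons born at E13.5 and misses nearly all those born at E12.5, which lack callosal labeling too. Call those cells IT and you can turn the birth order backward. For that question, you would saturate the corpus callosum with tracer at P5, before pruning, and identify IT neurons positively.

Now look at her cells. They were born at E15.5 and sit in layers 2 and 3. Excitatory neurons in those layers are IT essentially as a whole, and the overlooked early cohort is not in her sample. Her reading is right, and she can proceed with the sections she has.

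First, she draws the layer boundaries from a nuclear counterstain and records each cell's position. Second, she applies the same EdU brightness threshold and excitatory cell criteria to every brain. Third, she records the selected cells as tracer-negative and classifies them as IT. Fourth, she reconstructs their dendrites, sets aside arbors badly cut by sectioning, and sums the branch lengths for each neuron. Fifth, she averages within each mouse and then across mice, reporting the variation between animals.

In her write-up, she calls them E15.5-born layer 2/3 IT neurons and gives their layer and birth date as the basis for that name. She needs no further surgery.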